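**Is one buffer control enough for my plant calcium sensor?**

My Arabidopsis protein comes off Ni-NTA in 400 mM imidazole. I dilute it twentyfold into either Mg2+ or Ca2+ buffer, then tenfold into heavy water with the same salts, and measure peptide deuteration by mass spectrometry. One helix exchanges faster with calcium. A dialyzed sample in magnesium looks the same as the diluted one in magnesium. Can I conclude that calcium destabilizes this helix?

**Top answer**

You still need the calcium half of that control. Your check shows that the magnesium form tolerates the leftover imidazole, but the calcium form might respond differently. If it does, that response lands directly in your difference plot, even though both tubes received the same amount.

Such one-sided behavior occurs in detergent-solubilized serotonin transporter, where imidazole can boost exchange in potassium yet barely change it in sodium. Whether it extends to a soluble plant protein is uncertain, and no safe concentration is established.

Dialyze a portion into each metal buffer and confirm that the protein still binds its ligand. Split both portions. Leave one half clean, and give the other 20 mM imidazole for equilibration and 2 mM for labeling, with pH matched.

Calculate calcium-minus-magnesium uptake for the spiked pair and for the clean pair. The gap between those differences is your bias. With independent samples, obtain its standard error by dividing each group's variance by its replicate count, adding all four values and taking the square root.

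If the helix still exchanges faster in clean calcium buffer, your interpretation holds. If the increase appears only with the spike, it depends on imidazole.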